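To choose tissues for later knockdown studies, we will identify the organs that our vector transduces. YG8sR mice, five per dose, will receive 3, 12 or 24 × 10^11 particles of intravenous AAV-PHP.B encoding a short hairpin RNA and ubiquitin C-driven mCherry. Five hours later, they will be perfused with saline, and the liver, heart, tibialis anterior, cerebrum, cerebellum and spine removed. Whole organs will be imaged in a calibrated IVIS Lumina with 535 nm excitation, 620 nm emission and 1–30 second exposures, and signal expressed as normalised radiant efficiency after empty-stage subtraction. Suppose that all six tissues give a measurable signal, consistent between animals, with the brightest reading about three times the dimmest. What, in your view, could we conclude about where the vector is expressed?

The capsid delivers DNA and is not itself fluorescent. Before mCherry can be seen, the particle must enter the nucleus and uncoat, its genome must become double-stranded, and protein must accumulate and mature. Whole-organ signal takes days to weeks, so expression at five hours should be negligible. Any mCherry carried over from vector production would be too dilute to matter.

The illumination, however, also excites the tissue. At 535 nm excitation and 620 nm emission, endogenous porphyrins, lipofuscin and other pigments give readily measurable autofluorescence. Saline perfusion removes absorbing haemoglobin but leaves these fluorophores behind. Empty-stage subtraction removes only instrument and stage background, while calibration and longer exposures measure autofluorescence more precisely without identifying it. Differences in pigment, thickness and scattering can easily produce a threefold range between organs, reproducibly across animals.

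Nothing can therefore be concluded about where the vector is expressed. The six signals are almost certainly autofluorescence, and probably will not rise across the eightfold dose range. Tissues should be chosen after repeating the experiment at about three to four weeks, comparing each organ with the same organ from saline-injected mice, and confirming expression by mCherry staining in sections or transcript measurement.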